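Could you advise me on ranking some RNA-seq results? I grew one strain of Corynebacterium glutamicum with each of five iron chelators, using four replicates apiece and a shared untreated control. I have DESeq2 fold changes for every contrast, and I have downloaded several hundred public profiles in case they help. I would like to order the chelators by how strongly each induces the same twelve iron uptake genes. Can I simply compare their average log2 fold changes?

You are comparing the same twelve genes in every contrast. Differences in transcriptional plasticity, or general variability across conditions, distort rankings when different genes compete and habitually variable pathways outrank constrained ones. Here each gene brings the same range to all five chelators, so your approach is sound and the public profiles are unnecessary.

Average the twelve log2 fold changes for each chelator, keeping all twelve regardless of significance. Then calculate the set's mean normalized log expression per culture and compare chelators in a linear model. Report confidence intervals so that near ties are apparent.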